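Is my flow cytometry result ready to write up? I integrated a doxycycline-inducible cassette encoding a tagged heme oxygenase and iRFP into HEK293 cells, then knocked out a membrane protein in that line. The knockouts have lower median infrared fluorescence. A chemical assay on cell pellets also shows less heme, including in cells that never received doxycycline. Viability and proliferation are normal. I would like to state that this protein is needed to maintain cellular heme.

You first need the knockout in cells that have no cassette. Your reporter degrades heme to make the biliverdin that lights up iRFP, and doxycycline-controlled promoters often have basal activity. If knockout and control cells adjust differently to that drain, the gap between them reflects the gene and the reporter together. The knockout alone could give less heme, the same amount or more.

Your checks cannot separate these possibilities. Untreated cells still contain the cassette, the pellets came from cassette-bearing lines, and cells can divide normally with altered heme balance.

1. Make the same knockout and a matched control in the original HEK293 line. This is the essential step.
2. Culture both genotypes in three states: cassette with doxycycline, cassette without it, and no cassette. Keep medium and harvest time alike, and use one serum lot, since serum supplies heme.
3. Assay heme chemically in all six groups and normalize to total protein. The cytometer cannot report heme in the cassette-free lines.
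4. Compute R = knockout heme / control heme for each state. Base your claim about the gene on the cassette-free R.
5. Compute log(R with cassette) − log(R without cassette), with a confidence interval from independent cultures. A value clearly away from zero means that the effect depends on the construct, however well the plus- and minus-doxycycline ratios match.
6. Blot untreated cells for the oxygenase tag. A band demonstrates leakage, though it does not prove that leakage caused the difference.
7. Check the cassette-free comparison by both pyridine hemochrome and porphyrin fluorescence. The second assay removes iron from heme, so subtract an unheated blank to discount protoporphyrin already present. If the assays disagree, the direction remains open.

The evidence for outright reversal is limited and bacterial, and your phenotype may well hold. Until you know, write "heme was lower in knockout cells carrying the reporter."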